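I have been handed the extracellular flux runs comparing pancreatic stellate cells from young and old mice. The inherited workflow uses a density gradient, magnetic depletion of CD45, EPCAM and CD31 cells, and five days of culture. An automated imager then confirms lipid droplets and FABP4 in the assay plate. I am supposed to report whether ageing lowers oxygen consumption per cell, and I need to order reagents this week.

The instrument averages over each well, so I need to know what is in there. None of those beads targets mesothelium, and droplets and FABP4 will not rule it out. It could account for a third or so of the cells. Evidence for that is slim and concerns young mice, so I must measure both ages. Unequal mixtures could look like metabolic ageing.

I will order GPM6A and SCA1 antibodies and have the imager count mesothelial cells and fibroblasts, respectively, as fractions of all nuclei on assay day. Spare wells will supply RNA for Msln and Upk1b against the fibroblast genes Dpt and Ly6a.

If much mesothelium turns up, I need positive selection. I will sort both groups for SCA1 and retinoid signal, excluding F4/80, CD31 and CD45, and then repeat the measurements. I will aim for 90% or more SCA1-positive cells and less than 5% GPM6A-positive cells, knowing that these limits are only a starting point. Sorting might activate the cells and alter respiration, so I will also compare Acta2 with unsorted wells.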